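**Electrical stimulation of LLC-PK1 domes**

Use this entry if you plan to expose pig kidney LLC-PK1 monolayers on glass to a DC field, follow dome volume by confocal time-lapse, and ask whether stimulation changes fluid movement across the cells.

1. Cross field on/off with LY294002 present/absent. Some epithelial domes deflate during field-driven migration but inflate when this PI3K inhibitor stalls it, and that needs testing in LLC-PK1.
2. Try 25 µM, preincubated for an hour at 37 °C and then perfused. Adjust if migration continues.
3. Select domes by nearly still surroundings, ignoring volume, to avoid bias.
4. Leak-test stationary domes that deflate, because shrinkage doesn't prove pumping.
5. If untreated domes inflate in the field, omit the drug. Otherwise, report any swelling beyond drug-only controls as a response under PI3K inhibition.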